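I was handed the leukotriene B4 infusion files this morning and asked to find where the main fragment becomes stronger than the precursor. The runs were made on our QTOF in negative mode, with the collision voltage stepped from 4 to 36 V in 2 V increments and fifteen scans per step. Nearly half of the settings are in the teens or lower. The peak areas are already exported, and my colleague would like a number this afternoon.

A rushed answer could miss the crossover by discarding everything under 18 out of habit. That habit belongs to the Q Exactive HF, where mediator spectra often stay constant below about 18 in normalized collision energy, and fits are trustworthy only above that edge. These files hold QTOF collision voltages, so that cutoff has no bearing on them. I will keep every setting, normalize each scan to its summed intensity, and average the replicates. Then I will plot both ions and interpolate between the two voltages that bracket their crossing.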